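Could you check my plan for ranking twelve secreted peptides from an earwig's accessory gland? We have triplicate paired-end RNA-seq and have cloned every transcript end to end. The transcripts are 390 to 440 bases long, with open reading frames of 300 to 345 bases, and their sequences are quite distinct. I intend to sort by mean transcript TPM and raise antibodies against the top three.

Go ahead with transcript TPM. It can mislead for peptide genes when a long 3′ untranslated region collects most of the reads while the short coding sequence gets few, and that calls for ranking on coding depth. Your cloned transcripts are roughly three-quarters coding, so there is no long untranslated stretch to inflate a score. Quantify against the full transcriptome, including your twelve verified sequences, average TPM over the triplicates, and take the top three. As always, RNA abundance is only an approximate guide to the amount of peptide secreted.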